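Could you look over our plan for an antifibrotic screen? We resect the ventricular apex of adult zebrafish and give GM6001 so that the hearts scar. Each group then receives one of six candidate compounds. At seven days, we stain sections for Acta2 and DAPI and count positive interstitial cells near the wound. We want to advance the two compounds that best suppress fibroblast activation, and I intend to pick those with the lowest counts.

Change the readout before ranking anything. In resected zebrafish hearts, fibroblasts activate without detectably inducing acta2, and the extra Acta2+ cells under GM6001 lack a col1a2 fibroblast reporter. A compound could therefore lower your count while leaving fibroblasts fully active.

1. Run the screen in col1a2 or tcf21 reporter fish. Include uninjured, resected vehicle and resected GM6001-only controls, sampling at three and seven days.
2. Rank compounds by fibroblast abundance and by postnb and fn1a/b expression within fibroblasts. This change matters most.
3. Co-label Acta2, nuclei and the endothelial marker fli1a, because endocardium also transcribes col1a2.
4. Check that vascular smooth muscle stains, then exclude vessel-associated Acta2+ cells. Score roughly 650 cells per heart as reporter-only, Acta2-only, double-positive or negative.
5. Divide double-positive cells by all Acta2+ cells. Expect this fibroblast share to be near zero.

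That expectation rests on one reporter, one nonspecific inhibitor and the first week, so check each compound and confirm with a second fibroblast marker. Avoid calling the counted cells "myofibroblast-like", which still implies a fibroblast identity.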